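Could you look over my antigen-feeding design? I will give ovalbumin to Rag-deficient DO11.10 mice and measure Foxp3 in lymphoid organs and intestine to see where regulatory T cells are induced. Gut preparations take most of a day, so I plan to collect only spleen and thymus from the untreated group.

Intestinal Foxp3+ percentages among CD4+ T cells can exceed wild type in these mice without any ovalbumin, even when the thymus is negative and the spleen nearly so. Collect every tissue from your controls too, match their base diet, and compare counts as well as percentages. Test chow against purified feed, which lowers this background without removing it. You cannot assign origin afterward using Helios, Neuropilin-1 or DNA demethylation, since background cells resemble thymic Tregs on all three. Findings differ among labs, so check a few untreated intestines first.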